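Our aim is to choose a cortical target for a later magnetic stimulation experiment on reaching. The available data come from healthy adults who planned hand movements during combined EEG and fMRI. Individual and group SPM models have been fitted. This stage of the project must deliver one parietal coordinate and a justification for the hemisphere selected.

The usual choice would be the strongest group peak, but a better target may have gone untested. EEG equipment can darken cortex until SPM masks it out, and one participant's gap becomes everyone's.

Before ranking peaks, we will check every individual mask and the group mask against both parietal lobes, and search the mean functional images for dimming. If omitted cortex has signal, we will refit with a lower intensity threshold and an explicit brain mask, then confirm its inclusion. Unrecoverable areas will be labelled not assessable and will not count against that hemisphere.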